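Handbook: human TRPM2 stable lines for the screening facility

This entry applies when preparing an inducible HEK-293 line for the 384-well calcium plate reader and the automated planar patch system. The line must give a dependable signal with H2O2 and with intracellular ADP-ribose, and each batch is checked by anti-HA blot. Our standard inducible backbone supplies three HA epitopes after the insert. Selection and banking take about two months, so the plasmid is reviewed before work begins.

1. **End the protein after one HA copy.** Design the reverse primer to replace the native stop with one in-frame epitope and an immediate stop, ahead of the cloning site. This is the decisive step. Reading through all three copies leaves human TRPM2 almost unresponsive to H2O2 and severely reduces ADP-ribose currents, whereas a single copy leaves it largely functional. The defect is in the protein, probably at its NUDT9H gating domain, so changing instruments will not avoid it.

2. **Sequence the insert and its downstream junction.** The backbone's repeats may stay in the DNA, provided they come after the stop. Repair an existing triple fusion by introducing a stop directly after its first repeat.

3. **Test transient transfections before selection.** Put tagged, untagged and mock cells on the same plate and measure calcium responses to 10 mM H2O2. Mock wells reveal background, and untagged wells show the response to aim for. Support for the single tag consists of imaging and limited recordings, so wild-type behavior cannot be presumed.

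4. **Run the same groups on the planar system.** Use internal solutions with 0.2 and 0.6 mM ADP-ribose, each at 1 µM free calcium, because calcium also affects activation. Divide each peak current by that cell's capacitance to allow for size. Include the lower dose because strong stimulation can conceal partial impairment.

5. **Confirm detection after surface biotinylation.** This has yet to be established for one copy. Increase loading or adjust the antibody if bands are weak, since extra repeats would cost you the functional signal.

6. **Bank clones only after they pass both functional tests.** Triple-tagged channels appear at the surface at the expected size, so a convincing blot can accompany a useless screening line.

7. **Assess other targets separately.** This behavior of TRPM2 is no evidence that the backbone harms unrelated proteins.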